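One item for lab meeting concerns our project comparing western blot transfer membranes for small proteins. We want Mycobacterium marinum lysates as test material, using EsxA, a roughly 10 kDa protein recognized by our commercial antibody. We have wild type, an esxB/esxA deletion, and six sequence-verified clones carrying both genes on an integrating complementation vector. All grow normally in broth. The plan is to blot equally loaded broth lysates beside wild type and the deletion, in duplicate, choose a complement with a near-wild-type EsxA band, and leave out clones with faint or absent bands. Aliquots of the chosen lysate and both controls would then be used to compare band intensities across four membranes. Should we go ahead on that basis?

The lysate has a narrow job in this project, which is to supply the same detectable amount of a small protein to four membranes. Possible objections need to be judged against that purpose.

The most serious candidate is the selection of clones by band strength. Sequence-verified complements can differ in expression, and changes elsewhere in the ESX-1 system are known to affect EsxA abundance without impairing broth growth. Discarding faint clones could therefore hide something important in a study of complementation or virulence. No such claim is being made here. Every membrane receives the same chosen lysate, so the reason another clone makes little EsxA has no bearing on the comparison.

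Secretion is another possible difficulty, since EsxA is exported and the cell fraction might hold too little. However, broth-grown M. marinum ordinarily retains readily detectable EsxA, and the duplicate screen measures exactly the fraction that will be used. An inadequate signal would be evident before the comparison began.

Band identity could be doubtful near the dye front, where small species crowd together. The deletion lysate addresses this directly, while wild type shows where the native protein runs. Poor stability without the partner protein EsxB is also an unlikely problem, because the vector restores both genes.

Screening on one membrane might seem to favor that membrane later. Yet the screen selects for abundance relative to wild type on the same blot, and the protein is identical among clones, so it cannot select a form with different membrane affinity. Choosing a near-wild-type level also avoids an extreme overproducer whose signal might obscure differences. Passage of a 10 kDa protein through a membrane is a real possibility, but that is part of the performance being measured.

None of these objections survives for the stated aim, and there is good reason for confidence in the design. The work should go ahead as planned, with a near-wild-type complement chosen, the faint or negative clones set aside without investigation, and aliquots compared across the four membranes beside both controls.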